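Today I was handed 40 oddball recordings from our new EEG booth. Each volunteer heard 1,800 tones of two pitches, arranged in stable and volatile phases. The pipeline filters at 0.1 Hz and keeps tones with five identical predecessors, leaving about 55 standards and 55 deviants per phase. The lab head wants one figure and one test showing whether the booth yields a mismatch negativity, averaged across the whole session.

These counts would worry me if I were comparing mismatch between phases. That contrast is small and has roughly twice the measurement error, so in lightly filtered data I would lower the required run to two tones to gain trials.

But I have been asked for the session-wide response. It is large, and pooling gives me about 110 trials per tone type before rejection, which is plenty. I will keep the five-tone rule, subtract each volunteer's standard average from their deviant average, and test the mean amplitude against zero in our usual frontocentral window.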